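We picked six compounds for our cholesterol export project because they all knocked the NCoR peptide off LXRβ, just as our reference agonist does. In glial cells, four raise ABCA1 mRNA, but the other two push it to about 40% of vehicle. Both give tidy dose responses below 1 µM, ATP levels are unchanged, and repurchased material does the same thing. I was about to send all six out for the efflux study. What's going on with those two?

Those two are most likely LXR antagonists or very weak partial agonists. Displacing NCoR shows that a compound changes the receptor's conformation, but not that it recruits coactivator. SR9238, for example, can release corepressor yet suppress ABCA1. In cells where endogenous oxysterols keep ABCA1 switched on, a ligand that displaces them and activates poorly will push expression below vehicle. Your potency, ATP and repurchase data argue against toxicity or a bad batch.

Before shipping, run all six in an LXRβ coactivator recruitment assay, using an SRC1 peptide for example, alone and against an EC80 concentration of reference agonist. I'd expect the four to recruit, and the two to recruit little while blocking the agonist. You can also run that competition in your glia, reading ABCA1 and ABCG1. In lipoprotein-deficient serum, their suppression may shrink as basal activation falls, but persistence wouldn't prove inverse agonism, because cells make their own sterols.

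If they recruit normally, check LXRα and SMRT binding, since behaviour can differ by isoform and corepressor. Then knock down both LXRs, because suppression that persists points to another target. Fluorescence interference could also have mimicked NCoR displacement, so look at the raw signals from your original screen.

I'd send the four for efflux, adding one of the two as a comparator if there's room, with the expectation that it lowers export to apoA-I. If the study uses different cells, confirm the directions there. For future picks, require ABCA1 induction in your glia, with LXRβ coactivator recruitment as supporting evidence. Rank on the cell response, since full recruitment can accompany only partial induction.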